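Stain certain kidney cancer cells for LC3, a marker of cellular recycling, and you see bright dots. Add a drug that stimulates recycling, and the dots can fade. Has the drug failed? No, recycling consumes its own marker, and consumption has sped up. Whenever a level drops, you have to ask where the material went.

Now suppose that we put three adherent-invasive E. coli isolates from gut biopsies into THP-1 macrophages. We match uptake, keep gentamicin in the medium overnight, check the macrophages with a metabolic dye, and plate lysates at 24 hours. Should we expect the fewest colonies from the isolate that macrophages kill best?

Again we are reading a level without watching the outflow. Our dots are now bacteria, and some leave alive, only to die in the gentamicin. So the fewest colonies may come from the isolate that leaves most often, and we would mistakenly call it well cleared. The dye can look perfectly normal while individual dying cells eject their passengers.

You have to catch those passengers. Wash twice, give about two hours in antibiotic-free medium, and plate both supernatant and lysate. Check under the microscope whether each isolate divides in that medium, because optical density can miss early growth, and cut the time if it does. If a low lysate count comes with a large released fraction, you cannot call that isolate a poor survivor.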